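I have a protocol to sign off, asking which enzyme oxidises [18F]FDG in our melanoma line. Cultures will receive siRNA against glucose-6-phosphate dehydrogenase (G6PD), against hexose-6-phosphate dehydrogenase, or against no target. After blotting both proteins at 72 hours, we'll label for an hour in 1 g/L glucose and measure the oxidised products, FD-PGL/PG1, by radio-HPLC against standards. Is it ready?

We're suppressing an enzyme and reading the result through an unnatural substrate. That can mislead when suppression relies on a drug vetted with the natural one, perhaps because the drug acts differently on each. DHEA and G6PDi-1 inhibit glucose-6-phosphate oxidation, yet can raise FD-PGL/PG1 and uptake where G6PD knockdown lowers the metabolite. I could wrongly rule out G6PD that way.

But that trap needs an inhibitor, and none goes into these wells. We deplete each protein separately in intact cells, confirm its loss, and measure the tracer's own products. Published results on the two enzymes are mixed, and this comparison is itself the check for our line.

I'll approve it unchanged, and attribute the peak to whichever enzyme's knockdown brings it below the control.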